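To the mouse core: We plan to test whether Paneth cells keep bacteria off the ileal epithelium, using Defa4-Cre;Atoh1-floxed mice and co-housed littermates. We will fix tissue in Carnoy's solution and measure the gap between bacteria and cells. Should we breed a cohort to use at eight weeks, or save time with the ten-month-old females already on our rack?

Reply: Your conclusion rests on one promoter picking out one cell type at either age. A label found selective at one stage can take in other cells at another, and their contribution is then assigned to the intended target. The antibody CC1, for example, identifies nerve-insulating cells in healthy spinal cord, but can also stain neurons after injury.

Here, a narrowed gap in the older females could reflect missing goblet cell mucus, and you would give Paneth cells too much credit.

This cross serves as a Paneth ablation at 6–10 weeks. By about six months, expect goblet and enteroendocrine cells to be depleted in the small intestine too, while the colon is spared. The evidence is thin and comes from mice overexpressing TNF, so onset in your colony is uncertain. Please breed the young cohort, and validate it at eight weeks. Stain ileum for lysozyme, MUC2 and chromogranin A, count per crypt-villus unit against littermates, and confirm that only the Paneth count has fallen.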